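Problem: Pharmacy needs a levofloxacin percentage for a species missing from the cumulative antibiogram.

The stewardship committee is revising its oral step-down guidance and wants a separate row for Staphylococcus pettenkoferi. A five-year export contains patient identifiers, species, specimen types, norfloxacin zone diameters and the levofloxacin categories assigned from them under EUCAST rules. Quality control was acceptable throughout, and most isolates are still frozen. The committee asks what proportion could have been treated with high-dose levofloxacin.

Likely source of error: Counting the stored categories may overstate coverage. Every zone of at least 17 mm will have become "susceptible, increased exposure" (I). However, this species centres on about 36 mm, and levofloxacin-resistant isolates can pass at 22–25 mm. Control records cannot reveal that mismatch.

Remedy: Correct the categories before calculating anything.

1. Keep the first reliably identified S. pettenkoferi isolate from each patient.
2. Draw a histogram of their zones, and look between 17 mm and the main peak. Those records are the likeliest to change the answer.
3. Withdraw the inferred category for passing zones under roughly 30 mm, revive the isolates, and determine levofloxacin MICs by broth microdilution. Do not simply recode them as resistant, since some may not be.
4. Test the isolates that failed the screen as well, because norfloxacin resistance can occur by itself. If the guidance covers bloodstream or bone infection, consider testing the whole set.
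5. Assign EUCAST version 15 categories. An MIC over 1 mg/L is resistant, while one over 0.001 and up to 1 mg/L is I. Label isolates that need testing but cannot be recovered as "not determined", and say why.
6. Recheck disagreements with a gradient strip, adding gyrA and parC sequencing if available. Let confirmed resistance overrule the original entry.
7. Calculate coverage as 100 × I isolates ÷ all categorised isolates. State how many results remain inferred. Show the range obtained by counting undetermined isolates first as resistant and then as I, since omitting them may flatter the drug.

Verification: Most passing screens are correct, and the frequency of misses is too poorly known to justify a fixed correction factor. The 30 mm trigger is also unvalidated. To assess it, plot zones against MICs, including isolates from the main peak, and place the trigger near that peak's lower boundary. With the whole set tested, divide resistant isolates that passed by all resistant isolates to get the local miss rate. Warn the committee that small counts make both percentages imprecise.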